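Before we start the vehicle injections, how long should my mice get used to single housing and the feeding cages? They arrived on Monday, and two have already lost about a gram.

I'd allow about two weeks from arrival: a week to recover from transport, then five to seven days singly housed in the feeding cages on the study diet. If they are already in those cages, leave them there, since another move will unsettle them again.

Losing a gram is common after shipping or separation, and is about 4% of a 25 g mouse. It should level off within two or three days and be regained within a week. Weigh them at the same time daily, because normal swings across the day can be that large. Check today that those two are eating and that their water spouts work, as some mice are slow to find an unfamiliar feeder. A few pellets on the floor and some hydrogel will bridge the gap. Give everyone nesting material and a shelter, since mice get colder alone.

Call the vet if the loss continues, approaches 10% or your protocol's limit, or comes with hunching, dehydration or few droppings.

Start vehicle injections once weight is stable and daily intake varies by no more than about 10 to 15% over three days, with floor food removed. Handle them briefly each day beforehand, using a tunnel or cupped hands. Then give vehicle at the planned dosing time for about three days, or until it no longer dents intake.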